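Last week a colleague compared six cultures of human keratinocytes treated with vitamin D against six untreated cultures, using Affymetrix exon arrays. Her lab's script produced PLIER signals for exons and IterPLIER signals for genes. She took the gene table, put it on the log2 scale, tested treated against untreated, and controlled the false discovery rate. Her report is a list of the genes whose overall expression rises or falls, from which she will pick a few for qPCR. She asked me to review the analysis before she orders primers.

Her analysis is suitable, and she can order the primers.

The script's pairing of summaries deserves a moment's thought, because it causes trouble when someone calculates a splicing index, the log2 exon change minus the log2 gene change. IterPLIER gene changes tend to be larger than PLIER exon changes, so subtraction leaves a remainder that opposes the gene's direction. Exons then appear skipped in induced genes and included in repressed ones. For that purpose, I would summarize both levels with RMA and confirm that the index does not follow gene fold change.

Her report, however, uses only the gene table. She compares IterPLIER values with other IterPLIER values, and the exon signals never enter the calculation. There is no subtraction between levels in which a mismatch could arise. For detecting differential gene expression, IterPLIER and RMA perform similarly, so reprocessing is unnecessary.

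She should keep her list, choose genes with convincing adjusted p-values and useful effect sizes, and run qPCR against reference genes that are stable under the treatment.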